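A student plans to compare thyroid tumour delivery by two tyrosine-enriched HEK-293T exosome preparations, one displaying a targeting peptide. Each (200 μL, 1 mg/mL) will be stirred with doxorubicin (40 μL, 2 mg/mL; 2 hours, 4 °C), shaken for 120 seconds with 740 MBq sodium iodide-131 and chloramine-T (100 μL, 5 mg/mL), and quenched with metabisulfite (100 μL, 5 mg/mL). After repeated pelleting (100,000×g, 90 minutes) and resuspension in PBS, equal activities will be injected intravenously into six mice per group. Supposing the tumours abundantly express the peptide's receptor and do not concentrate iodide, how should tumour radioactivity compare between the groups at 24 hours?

An exosome first spends two cold hours with doxorubicin, which should leave its surface intact. It then meets roughly 5 mM chloramine-T, which iodinates exposed tyrosines but can also oxidise methionine, cysteine and tryptophan, followed by excess sulfite, which can open disulfides. A peptide that depends on a vulnerable residue could lose affinity. However, oxidation lasts only two minutes, the quench is diluted at washing, and each vesicle carries multiple peptides. Erasing targeting would require disabling most copies, and nothing given indicates such a sensitive sequence.

Next come hours of pelleting and resuspension under its own beta irradiation. Some vesicles will aggregate or be damaged and later go to the liver and spleen. Both preparations experience this, and washing removes free iodide before activities are matched, so it should reduce absolute delivery more than it alters the ranking.

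After injection, most vesicles leave the blood within minutes to hours. Those reaching the tumour are more likely to bind and be internalised if they display the peptide. Lysosomal digestion then releases iodotyrosine and iodide, which can escape, narrowing the difference by 24 hours. Control vesicles are also degraded, however, so this loss would have to be much faster for targeted vesicles to cancel their greater capture. Released iodide will accumulate in normal thyroid and stomach, adding little to these tumours. Physical decay is only about 8% in both groups.

Tumour radioactivity should therefore be higher with the targeted exosomes at 24 hours. Controls should show some passive uptake, and both tumour signals will probably be a small fraction of the injected activity.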